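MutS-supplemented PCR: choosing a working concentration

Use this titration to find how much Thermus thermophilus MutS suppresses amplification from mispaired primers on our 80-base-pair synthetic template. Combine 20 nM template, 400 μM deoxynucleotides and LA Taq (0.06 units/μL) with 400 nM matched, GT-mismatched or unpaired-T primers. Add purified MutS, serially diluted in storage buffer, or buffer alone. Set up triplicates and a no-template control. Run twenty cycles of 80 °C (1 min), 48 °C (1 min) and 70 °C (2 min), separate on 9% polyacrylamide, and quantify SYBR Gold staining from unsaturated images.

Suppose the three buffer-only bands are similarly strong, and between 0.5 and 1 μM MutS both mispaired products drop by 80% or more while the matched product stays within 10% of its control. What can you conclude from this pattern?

My first question is whether adding any protein could do this, since mispaired primers form weaker duplexes and might be the first to fail when conditions shift. To remove 80% of the product, the addition would have to change annealing substantially. But 1 μM MutS is only roughly 0.1 mg/mL, far too little for meaningful crowding and a level at which an inert protein such as BSA is routinely harmless in PCR. Storage buffer is controlled for, and both mispaired primers work well without MutS. A G–T pair and an unpaired T are also classic MutS substrates, and denaturing at only 80 °C should largely preserve this thermophilic protein. I find recognition much likelier than a generic protein effect.

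I also wonder how much the endpoint hides. With 20 nM template and 400 nM primers, there is room for only about twentyfold amplification, so the matched reaction could slow down and still reach its plateau within twenty cycles. For general inhibition to explain everything, though, it would have to hold both mispaired reactions far below plateau while leaving the matched yield intact across a twofold range of MutS. I would expect inhibition that severe to start eroding the matched band as the dose doubled. The plateau therefore stops me from converting band intensities into per-cycle efficiencies or binding affinities, but it is unlikely to account for the selectivity.

I would conclude that 0.5 to 1 μM MutS selectively suppresses amplification from the G–T and unpaired-T primers, cutting yield at least fivefold with little loss of matched product, most likely by binding the mispaired duplex and obstructing extension. That is a usable working range, and I would choose about 0.75 μM to leave a margin on each side. It applies to these mispairs and cycling conditions, so I would titrate again for other mismatches or a hotter denaturation step.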